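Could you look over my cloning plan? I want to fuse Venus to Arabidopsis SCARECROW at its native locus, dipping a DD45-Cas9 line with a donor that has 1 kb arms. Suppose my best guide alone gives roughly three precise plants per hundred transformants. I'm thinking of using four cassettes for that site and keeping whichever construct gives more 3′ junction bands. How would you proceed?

A junction band arises whenever that arm recombines correctly, whatever happens at the other end. Such bands stay common at Arabidopsis ROS1, where one guide works well, even though three or four cassettes make precise knock-ins severalfold rarer.

That is one locus, and outcomes differ among labs, so test SCARECROW directly. Dip one-cassette and three-cassette versions in parallel, holding donor and Cas9 line constant. Screen several hundred transformants each, and compare the proportions giving the correct full-length allele with primers outside both arms. Stay with one cassette while you find out.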